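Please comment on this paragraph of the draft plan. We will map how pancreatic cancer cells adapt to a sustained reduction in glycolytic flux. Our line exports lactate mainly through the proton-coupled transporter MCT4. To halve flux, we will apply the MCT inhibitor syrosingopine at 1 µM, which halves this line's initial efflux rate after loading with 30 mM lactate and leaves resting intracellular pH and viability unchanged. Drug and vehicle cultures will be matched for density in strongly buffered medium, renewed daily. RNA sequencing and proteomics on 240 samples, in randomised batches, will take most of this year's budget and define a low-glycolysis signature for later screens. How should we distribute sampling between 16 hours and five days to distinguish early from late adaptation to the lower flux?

Before choosing time points, I want to ask whether we could get a convincing signature even if glycolysis never slowed. Crowding, medium acidification and batch effects could each produce one, but matched density, buffering, daily renewal and randomisation deal with those. Unchanged viability and resting pH argue against gross toxicity.

That leaves the step from halved efflux to halved flux. The loading assay measures transport at an imposed lactate concentration, whereas in culture the cell sets that concentration itself. When we add drug, production briefly exceeds export, so lactate accumulates and drives the remaining transport capacity harder. From what I know of MCT4, its affinity for lactate is fairly low, so it probably has room to speed up. Well below saturation, roughly doubling internal lactate would restore the original export rate. That should take minutes to hours, finishing before our first sample.

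Could the extra lactate slow glycolysis anyway? It could if export capacity fell below production, or if the accompanying rise in NADH restrained the pathway. But neither has been shown, and neither implies a halving. Acidification would be another brake, yet pH is unchanged. Fresh, buffered medium also favours continued export.

So the treated cells may well run glycolysis at nearly full speed with a larger lactate pool, although results differ between labs, and in some lines output stays lower. Lactate, altered redox balance and the drug's other targets could all yield reproducible early and late expression changes. Nothing in the 240 samples would reliably distinguish those from adaptation to low flux, and the later screens would inherit the mistake.

I think it more likely than not that this dose falls well short of halving flux, so I would not allocate the samples yet. Run a small drug and vehicle pilot in the intended medium, measuring glucose consumption and lactate release per cell over short intervals around 16 hours and five days, without lactate loading. If both rates stay near half, the time course is worth designing. If they stay near control, replace the perturbation with one that demonstrably lowers flux before committing the budget.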